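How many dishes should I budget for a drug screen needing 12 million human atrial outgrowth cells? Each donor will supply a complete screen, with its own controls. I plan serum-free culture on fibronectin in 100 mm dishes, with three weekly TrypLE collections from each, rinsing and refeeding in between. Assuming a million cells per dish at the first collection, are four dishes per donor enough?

**Best answer:** Donor differences in drug response are the usual concern, but each of your screens carries its own controls. The weak point is the multiplication by three, which assumes that harvesting leaves the culture intact. Procedures that separate one thing often detach others as well. Split ribosomes with EDTA, and some of their proteins fall off too, looking as if they never belonged.

In your dishes the likely casualty is the attachment layer, which defined medium may not restore. You could finish much nearer four million cells than twelve, and put it down to a poor donor.

Even a brief TrypLE collection can leave serum-free dishes unable to retain the cells that keep emerging, probably because it removes fibronectin. If you only refeed, budget on the first harvest alone, which means twelve dishes. To draw on later ones, rinse after every collection and cover the surface and explants with about 5 mL of 10 µg/mL fibronectin in saline for 30 minutes at 37°C, then feed. There is no established figure for recovery, and the problem may vary between setups. Split tissue from several donors by mass between refeeding and recoating, measure the ratio of second to first harvest, and set your dish count from that.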